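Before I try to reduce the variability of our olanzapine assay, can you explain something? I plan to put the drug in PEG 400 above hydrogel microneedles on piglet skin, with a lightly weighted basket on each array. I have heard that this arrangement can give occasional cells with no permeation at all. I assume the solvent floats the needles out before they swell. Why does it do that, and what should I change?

Such cells do occur, with displaced, unswollen needles. Early escape from under the loose weight is the best guess, but that would not prove flotation, and poor initial penetration could look the same. A rigid open grid, clamped over a 0.5 mm spacer, keeps most arrays embedded. Try several cells with it and several with baskets, using matched insertion. Always check the needles when dismantling, and do not blame olanzapine for a loose array's zero. Retain the baskets if every array stays put, and otherwise move to the grid if it loses fewer.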